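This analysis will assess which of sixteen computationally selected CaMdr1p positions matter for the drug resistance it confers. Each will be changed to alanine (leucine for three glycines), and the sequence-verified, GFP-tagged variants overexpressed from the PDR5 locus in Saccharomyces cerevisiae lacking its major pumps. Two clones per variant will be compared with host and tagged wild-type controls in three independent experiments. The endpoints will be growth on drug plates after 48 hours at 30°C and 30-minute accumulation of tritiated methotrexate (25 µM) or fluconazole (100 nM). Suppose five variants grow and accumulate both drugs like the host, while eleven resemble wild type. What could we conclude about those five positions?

Your two endpoints support each other. Host-like growth shows that protection is lost, and host-like accumulation of two unrelated drugs shows that the cells no longer keep them out. Sequence verification, a common integration site and agreement between clones make a construction accident unlikely, while the eleven active variants show that the protein tolerates substitution at many of your selected positions.

The main thing I would weigh is that a substitution could reduce expression or trap the transporter inside the cell. To give a completely host-like result in an overexpression system, it would probably have to remove most of the surface protein. That is possible for a membrane transporter, but it would explain why the position matters for resistance without overturning the finding that it does. It becomes a problem only if you claim that the residue directly binds drug or couples transport to protons. Your GFP tag makes that distinction easy to pursue through imaging and a membrane immunoblot.

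If any of the five are glycines, bear in mind that leucine adds considerable bulk. Loss of function could then reflect a need for a small residue at a helix contact. This also limits the mechanistic reading while leaving the position's sensitivity to that change intact.

You could conclude that these five positions are important for CaMdr1p-mediated resistance, in that the tested substitutions abolish detectable protection and drug exclusion in this host. That answers the question you set. Whether each acts through folding, delivery to the surface or the transport cycle remains open, and normal plasma membrane levels would point to the last of these. The other eleven tolerate their substitutions under these conditions, although overexpression could hide modest defects.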